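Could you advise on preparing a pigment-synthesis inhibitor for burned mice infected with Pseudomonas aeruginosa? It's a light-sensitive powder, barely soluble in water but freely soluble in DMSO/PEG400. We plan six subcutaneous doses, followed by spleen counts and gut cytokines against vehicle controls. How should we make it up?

Whatever you pick becomes your baseline, and if delivery alone mimics the treatment, the contrast shrinks. In labelling pain-responsive mouse neurons, even a saline injection activates the target region, blurring the comparison with a painful stimulus.

Your easy solvent would do something similar. PEG400 stops this organism growing at 40%, and with 5% DMSO it can reduce organ counts and inflammation even when injected elsewhere. Your inhibitor could seem useless simply because the controls are less ill.

Matching the vehicle won't win that effect back, so select for inactivity ahead of solubility. Stir the dry powder into 10–20% w/v aqueous cyclodextrin, check pH and tonicity, filter, and confirm the concentration. Test the vehicle for slowed bacterial growth, then against saline in infected mice over six doses. Proceed with both controls if any shift is small beside your expected effect.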